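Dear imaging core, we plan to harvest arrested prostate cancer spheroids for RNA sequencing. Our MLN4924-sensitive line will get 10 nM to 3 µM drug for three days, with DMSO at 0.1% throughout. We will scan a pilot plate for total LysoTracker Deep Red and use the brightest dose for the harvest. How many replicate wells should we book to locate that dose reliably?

Solvent effects needn't trouble the comparison, as DMSO is constant. Before counting wells, though, consider that your treatment changes the bulk of the thing being scored. Whenever a physical difference feeds into a measurement, it can pass for a biological one. Lung cultures under deeper surface liquid, for example, can seem slower at transporting particles, possibly just because the particles have farther to go.

For you, that difference is the amount of living tissue. The brightest wells will be those that grew most, so you would sequence nearly unaffected spheroids, however many replicates you booked.

Total Deep Red is a viability readout here. It marks the live outer layers and declines with ATP, reaching half by roughly 70 nM in a sensitive line, with no senescence peak. Spend the wells on closely spaced doses around and below that value, plus a pretreatment ATP sample. Add a caspase-3/7 probe with the drug, and measure ATP after imaging. Arrest and killing may overlap in a sensitive line, so harvest only if you find a dose where spheroids are smaller than controls but intact, with preserved mean fluorescence, little caspase signal and ATP no lower than at the start.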